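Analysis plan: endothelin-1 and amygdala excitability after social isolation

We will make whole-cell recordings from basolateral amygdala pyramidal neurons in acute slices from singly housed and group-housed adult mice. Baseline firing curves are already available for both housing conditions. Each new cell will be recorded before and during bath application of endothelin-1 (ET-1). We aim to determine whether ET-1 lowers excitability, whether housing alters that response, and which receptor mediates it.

Concentration. We will fix the dose by vessel behavior before examining effect sizes. At 1 nM and above, ET-1 constricts vessels in the slice, recordings become unstable, probably through tissue movement, and spikes disappear. Selecting a near-maximal dose would therefore favor an artifact, and an apparent housing effect could reflect vascular differences.

Pilot. Stock will be serially diluted to 100 nM. Adding 25, 50 or 100 µL per 50 mL of bath solution will give 50, 100 or 200 pM. Each dose will be tested on a fresh slice, with a large vessel near the recording site imaged before and during application. Any narrowing or tissue shift will require a lower dose.

Selection rule. We will adopt the highest concentration that leaves vessels unchanged and series resistance within 15% of baseline for 30 minutes in both housing groups. We anticipate about 200 pM and will not raise it to enlarge a weak response.

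Outcomes. Firing frequency and threshold current will be measured with 500 ms steps from 0 to 500 pA. Changes from baseline will be compared with time-matched vehicle and between housing groups, with cells nested within mice. We expect partly reduced firing and a higher threshold, with spikes persisting at sufficient current.

Receptor dependence. At the selected dose, we will test the ETB blocker BQ-788 at 2 nM and the ETA blocker BQ-123 at 1 nM, expecting ETB dependence. Each will also be applied alone, since BQ-788 can itself increase firing.

Interpretation. Silencing at any nanomolar exposure will be treated as suspected vascular artifact or injury and retested at 200 pM or less. Vehicle cannot exclude this because it causes no constriction, and antagonist protection cannot because vascular receptors are blocked too.

Limitations. The ceiling rests on sparse, qualitative evidence, which is why we will verify it. The interval between 200 pM and 1 nM is uncharacterized, and neuronal death at high doses remains unmeasured.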